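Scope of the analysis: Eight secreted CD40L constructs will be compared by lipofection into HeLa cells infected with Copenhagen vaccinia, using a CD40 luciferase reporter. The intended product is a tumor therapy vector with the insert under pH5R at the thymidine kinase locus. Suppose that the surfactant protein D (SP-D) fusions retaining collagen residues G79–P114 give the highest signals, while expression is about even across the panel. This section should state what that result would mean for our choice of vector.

Such a result would show that these fusions activate CD40 and are the best choice for production by infection and transfection. It would not identify the best vector. In this system, the twelve-repeat G79–P114 designs yield less protein as recombinants, and their supernatants are much less active than that of a collagen-free linker design. Selection will therefore proceed as follows.

1. We will construct two recombinants. One will carry the highest-scoring insert. The other will encode a signal peptide followed by human SP-D A21–S45, SP-D D223–E252, a glycine-serine linker of twelve residues and the CD40L ectodomain. The second design avoids the yield problem, although it does not solve it for collagen fusions.

2. We will infect identically seeded HeLa cultures at a multiplicity of infection (MOI) of 0.1, in equal volumes of medium, and harvest at 48 hours.

3. The primary outcome will be reporter activity across matched dilutions of supernatant. Secreted fusion will be measured by immunoblot and reported separately. We will not normalize the primary outcome to the amount of fusion, since that would remove the very difference that matters.

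4. The cause of the lower yield is unresolved. Expression confined to viral factories might handle collagen domains poorly, or the viruses might grow or spread less well. To separate production from growth, we will run both recombinants at MOI 0.1 and 1, beside a plasmid screen matched for seeding and medium volume, and measure virus yield too.

5. Less protein at both MOIs with equal virus yield will be read as pointing to poor production, without singling out viral factories. A reversal seen only at the low MOI, or accompanied by lower virus yield, will point to dose or spread.

We will nominate the recombinant with the greater supernatant activity in step 3, regardless of its place in the plasmid ranking.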